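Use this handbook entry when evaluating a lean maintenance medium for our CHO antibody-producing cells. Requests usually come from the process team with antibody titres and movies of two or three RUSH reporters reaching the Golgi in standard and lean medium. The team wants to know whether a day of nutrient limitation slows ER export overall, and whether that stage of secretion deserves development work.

1. Add a second release mechanism before adding any more RUSH reporters. Use a fluorescent secretory cargo fused to self-aggregating mutant FKBP, and release it with 50 µM synthetic FKBP ligand. All RUSH timings include biotin uptake and unhooking, so a medium that hinders either can make every reporter late.

2. Include a native cargo with no trigger, such as ERGIC-53 with a SNAP-tag knock-in. This supplies a measurement that slow release cannot distort. These first two steps matter most.

3. Give every assay standard medium, 2 hours of lean medium and 24 hours of lean medium. The short exposure checks that slowing is detectable. After long deprivation, both added cargoes can appear normal while RUSH still lags. Evidence for this is narrow, so establish the timing in CHO cells yourself.

4. Dilute triggers in each dish's own medium, because rich medium would refeed the cells.

5. Record Golgi intensity G about once a minute until it peaks. Use a Golgi marker, since starvation fragments the organelle. Fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt) and calculate the half-time as ln(2)/k. Include a lag if the residuals call for one.

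6. Film ERGIC-53 every few seconds with inclined illumination. Align new peripheral puncta at their first appearance so that initial intensity slopes are comparable. Treat these as an export proxy, because the protein also recycles.

7. Begin with roughly 20 cells per condition and three independent experiments. Keep lean-to-standard ratios and confidence intervals separate by assay, since pooling hides disagreement.

8. Report overall slowing only when all three assays show it. COPII levels and exit-site counts cannot confirm it, as both may fall while transport recovers.

9. Report a RUSH-only delay as specific to the cargo or assay. To investigate, raise biotin until kinetics plateau in each medium, or put one cargo in both release systems. These checks are sensible but unvalidated. A delay that follows the release system suggests an artefact.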